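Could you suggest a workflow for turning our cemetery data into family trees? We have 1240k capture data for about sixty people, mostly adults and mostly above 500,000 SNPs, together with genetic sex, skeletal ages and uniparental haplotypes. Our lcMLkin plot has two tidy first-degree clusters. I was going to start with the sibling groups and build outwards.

Confirm the type of each first-degree pair first. lcMLkin can overestimate k0, the proportion of the genome without identity by descent (IBD), enough to drop a well-covered parent and child into a tidy sibling cluster. You would merge two generations, possibly without any visible conflict. There is no established error rate, so check your own pairs routinely.

Begin by listing every pair for which sex, age and haplotypes permit both relationships. Adult women with matching mitochondria are the obvious candidates.

Next, take people above roughly 500,000 SNPs, impute them individually with GLIMPSE, and run ancIBD. Keep segments longer than 12 cM and graph their number against their total length for all pairs. Parent and child have a few very long segments spanning almost all the autosomes. Siblings have more, spanning around three quarters.

Then get a view that needs no imputation. Using pseudo-haploid calls, divide mismatches by overlapping SNPs in 1 Mb windows along each chromosome. Call the average for unrelated pairs at your site b. Parent and child hold near 0.75b throughout, while siblings have long runs at b, 0.75b and 0.5b. Read the pattern, because the means are identical. For a window with n SNPs and rate p, the standard error is about sqrt(p(1−p)/n). Smooth until it is well under 0.25b, and display secure, similarly covered pairs of each kind alongside.

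Where the two views agree, follow them even against k0. Where they disagree or data are too thin, record "first degree, type unresolved".

Now build, with siblings on one row and children one row below parents. Barring inbreeding, a child is related to both parents' families, whereas each parent is unrelated to the other's. Nobody who died before puberty is a parent, but the older adult skeleton need not be one either. Leave unsupported directions open.

Finish by comparing predicted and observed sharing for everyone, and screen runs of homozygosity for close inbreeding, which would alter those predictions.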